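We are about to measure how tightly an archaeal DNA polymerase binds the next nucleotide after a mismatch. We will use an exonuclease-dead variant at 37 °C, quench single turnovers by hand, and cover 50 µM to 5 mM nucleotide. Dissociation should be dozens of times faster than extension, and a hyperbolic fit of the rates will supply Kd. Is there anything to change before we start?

The usual concern is that proofreading will remove the mismatch, but your variant cannot proofread.

I would look instead at how your answer depends on a mechanism assumed in advance. When a model has too few ingredients, the leftover behaviour gets credited to those it does have. NMR analysis of fats can report a crystal form that is absent, probably because its term picks up signal that the other forms' rigid decay functions cannot describe.

Your equation has only one way to explain a rising rate, which is that the active site is still filling. Should nucleotide help in some further way, the midpoint will move up and you will underestimate the affinity.

That can happen in mismatch extension even when dissociation is fast and the hyperbola looks flawless. Midpoints can be some four to thirteen times the net Kd, possibly because a second nucleotide accelerates the reaction from a weak site. The evidence comes from a single polymerase, so test yours. Attach a conformational reporter that leaves activity and fidelity intact, block chemistry with a dideoxy primer, and titrate from well below your present lowest concentration, with DNA in excess. Follow with stopped-flow on blocked and normal primers, and ask whether one model explains those signals and your product curves. If no reporter works, run the quenches as planned, but publish the midpoint as Km.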